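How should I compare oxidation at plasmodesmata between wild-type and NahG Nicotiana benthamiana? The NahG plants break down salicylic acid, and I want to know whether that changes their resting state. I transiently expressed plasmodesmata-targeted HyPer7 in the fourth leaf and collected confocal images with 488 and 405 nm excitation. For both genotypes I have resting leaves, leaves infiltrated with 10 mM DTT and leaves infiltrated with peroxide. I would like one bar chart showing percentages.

The usual approach sets each genotype's DTT ratio to zero and its peroxide ratio to one hundred, but DTT can oxidise HyPer7 in salicylic-acid-depleted leaves. The resulting high minimum understates oxidation and can even give negative percentages. Normal resting ratios offer no warning. Using R = F488/F405, proceed as follows.

1. Check the direction first, because this matters most. Compare 10 mM DTT with mock infiltration at three minutes in each genotype and condition. Reject DTT wherever it fails to lower R, however stable the reading.

2. Co-express ascorbate peroxidase (APX) targeted to plasmodesmata, alongside a control lacking it. Verify that it lowers R in NahG as well as wild type. Take Rmin from whichever single treatment reproducibly lowers R most. Do not add DTT to the APX leaves, as the combination can raise the ratio.

3. Measure Rmax with 10 mM peroxide in leaves without added APX, which suppresses the response. Confirm saturation in both genotypes with a 0.1–10 mM series. Read at about three minutes, before oxidation fades.

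4. If NahG has no valid minimum and the maxima are similar, use wild-type endpoints for both genotypes. Match the sensor, leaf stage and imaging settings, and label the axis wild-type-referenced. If the maxima differ, plot ratios relative to wild-type mock instead.

5. With accepted endpoints, calculate 100 × (R − Rmin)/(Rmax − Rmin). This is an operational index, and it gives neither peroxide concentration nor a true oxidised fraction.

6. Confirm that mean resting ratios lie between the endpoints and that any genotype difference also shows in the raw ratios.

The likely explanation is that reductive stress provokes peroxide production, but this is inferred, and the evidence covers one species at one dose. Your mock comparison will show what your plants do. Wherever DTT goes as low as APX, you can keep it.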